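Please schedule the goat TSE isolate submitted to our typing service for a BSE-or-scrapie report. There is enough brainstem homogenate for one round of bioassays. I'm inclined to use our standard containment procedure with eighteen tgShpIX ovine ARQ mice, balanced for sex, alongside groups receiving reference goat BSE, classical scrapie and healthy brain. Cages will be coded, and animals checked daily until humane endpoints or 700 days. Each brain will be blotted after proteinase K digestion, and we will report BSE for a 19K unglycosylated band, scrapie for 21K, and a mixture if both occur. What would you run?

With only one round of inoculum, I need to be sure the final band can support the name I give it. Ovine ARQ mice should be susceptible to both goat BSE and most classical scrapie, and 700 days is generous, so failed transmission isn't my main worry. Coding and the healthy-brain group cover observer bias and nonspecific illness, while reference lanes should expose digestion or migration problems.

What I blot, though, is whatever propagated best in the mouse. CH1641-like scrapie occurs naturally in small ruminants and gives an unglycosylated band near 19K, much like BSE. It can also sit as a minor component of a 21K isolate and emerge in ovinized mice. I could therefore report BSE, or a mixture containing BSE, from a goat that had only scrapie, with every control behaving perfectly. I can't say how likely that is for this isolate, but the consequences would be serious. Loss of N-terminal antibody binding wouldn't resolve it, because both agents share that feature. The additional C-terminal fragment near 14K in CH1641-like material is more useful, as is the heavy diglycosylated band of BSE.

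The reverse error is also possible, since a fast scrapie strain could bring the mice to endpoint before a minor BSE component became visible. More mice of the same line wouldn't reliably help, whereas a host that favors BSE should. Atypical scrapie worries me less, as its small fragment wouldn't be mistaken for either expected band.

I'll schedule the assay under standard containment, but divide the eighteen test animals into nine tgShpIX and nine bovine-PrP mice, with the same controls in both lines. I'll also probe the brains with a C-terminal antibody such as SAF84, beside a CH1641 reference lane. I'll report BSE only if the glycoform profile, absence of the 14K fragment and bovine-mouse transmission match reference BSE, and call discordant 19K results unresolved.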